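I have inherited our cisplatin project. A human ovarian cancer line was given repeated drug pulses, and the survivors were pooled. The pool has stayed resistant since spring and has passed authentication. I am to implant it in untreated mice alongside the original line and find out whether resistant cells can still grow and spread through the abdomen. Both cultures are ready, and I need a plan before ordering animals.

Pools like this arise through incomplete killing, so some parental-like cells may have survived each pulse. The culture could still test resistant, and authentication would pass because all its cells share one donor. In untreated mice, the parental-like cells could build almost every tumor, and I would wrongly conclude that resistant cells grow well. I need to compare what goes in with what comes out.

1. I will seek a heritable marker first, comparing both cultures by DNA content and copy number, and sorting distinct peaks for separate profiling. If nothing distinguishes them, I will consider barcoding characterized clones.

2. If DNA content works, I will quantify each population in the actual injection batch. Its DNA index is its G1 peak position divided by that of diploid human lymphocytes. A near-tetraploid G1 peak can overlap parental G2/M, so I must exclude doublets and look for its own G2/M at twice the signal. I will ignore shifts within the coefficient of variation, roughly 2–4%.

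3. I will collect every tumor, recurrence and accessible deposit unfixed, freezing part for DNA. I will mince the remainder in 0.1 M citric acid with 0.5% Tween-20, filter through 50 µm mesh and stain with DAPI.

4. After excluding the mouse peak, which lies below human lymphocytes, I will divide each population's count by total human tumor nuclei. Setting that fraction against the inoculum, lesion by lesion, matters most.

5. I will check ancestry independently. An amplification unique to the parental-like cells would favor their outgrowth over chromosome loss by resistant cells.

My conclusions will cover only the populations I recover. If the enriched population disappears, it lost out in this mixture and host. I would still need to purify it, retest resistance and implant it alone before saying whether it can form tumors.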